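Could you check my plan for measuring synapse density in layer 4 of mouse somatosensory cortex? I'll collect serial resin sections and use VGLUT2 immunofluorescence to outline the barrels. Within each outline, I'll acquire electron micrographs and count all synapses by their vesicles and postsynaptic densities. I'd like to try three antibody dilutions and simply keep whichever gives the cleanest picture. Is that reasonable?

Your data arise in two stages: fluorescence tells you where to look, and ultrastructure tells you what to count. A synapse carrying no antibody at all still shows its vesicles and postsynaptic density, so it enters your total like any other.

Picking a dilution for cleanliness becomes risky when a synapse has to be labeled to be counted. In fluorescence array tomography of mouse cortex, some validated glutamate receptor antibodies can be diluted until most detections are gone, with the remaining puncta about as often synaptic as before. Such experiments need their dilution chosen by detected synapses per volume. Your count has no such dependence on labeling, so that exercise would add nothing.

Try your three dilutions on spare sections and compare how clearly the barrel borders stand out. Register the fluorescence to the electron micrographs, place sampling fields systematically within the outlines, and apply your usual counting rules to a known volume. Go ahead with the dilution that gives the cleanest borders.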